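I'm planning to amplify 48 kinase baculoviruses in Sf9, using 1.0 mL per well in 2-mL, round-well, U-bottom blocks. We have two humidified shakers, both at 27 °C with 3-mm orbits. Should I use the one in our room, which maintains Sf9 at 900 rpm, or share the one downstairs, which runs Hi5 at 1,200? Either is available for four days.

Think about the size your cells will reach during the run. Larger bodies fall through liquid faster, in proportion to diameter squared, so agitation has to suit the largest stage.

Your Sf9 will swell once infected. On the maintenance shaker they will tend to settle and give uneven stocks, and some perfectly good kinases could later look like poor expressers.

Go downstairs. In these blocks on a 3-mm orbit, infected Sf9 need about 1,200 rpm just as Hi5 do, even when you only want virus. Keep that speed for all four days, with a breathable seal and about 70% humidity, and don't reduce it for fear of shear. When the cells have enlarged, stop briefly and check straight away that the well bottoms are free of sediment.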